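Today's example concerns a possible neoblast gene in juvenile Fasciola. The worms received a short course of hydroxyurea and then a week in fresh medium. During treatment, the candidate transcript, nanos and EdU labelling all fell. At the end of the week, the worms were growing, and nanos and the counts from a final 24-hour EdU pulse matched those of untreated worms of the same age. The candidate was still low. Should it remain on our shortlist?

Before you hold a missing rebound against a gene, ask whether the cells recovered. After seven days at 25 mM, juvenile flukes can resume growing while EdU-positive nuclei remain scarce three days later. A true neoblast transcript should stay low in those worms.

Here, however, the final pulse matched the controls, and so did nanos. Proliferation has returned, so the usual rebound test applies. Divide the candidate's expression by its age-matched control and look for a return towards one. Our candidate stayed down, so move it off the shortlist.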